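Anyone testing protein binding by two-hybrid would assume that colonies with identical plasmids behave identically. Sometimes, though, only a few report a real interaction, and why is unknown. Mixing them with their silent companions makes a positive look like noise.

An unchanged Western band also invites trust. But if the antibody recognises a protein with either one phosphate or two, a drug can deplete the double form, build up the single, and seem to do nothing. Both readouts lose information by combining unlike responses.

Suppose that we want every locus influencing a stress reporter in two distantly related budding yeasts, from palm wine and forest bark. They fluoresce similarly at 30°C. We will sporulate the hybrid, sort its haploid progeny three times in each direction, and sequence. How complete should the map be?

Linked alleles are also read in combination. A block conceals its members as a colony mixture does, and opposed members offset each other like the two protein forms. The map may therefore be misleadingly sparse.

Such offsetting is probably common, so extra meioses can yield more loci as well as tighter intervals. Outcomes vary across labs, so include the check below.

1. Reserve some first-meiosis spores.
2. Randomly mate the rest and sporulate, twice, keeping populations large and unselected.
3. From over a million haploids of one mating type, sort 100,000 per 5% tail.
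4. If rushed, omit re-sorts before omitting a meiosis, since they mainly intensify existing signals.
5. Sort the reserved progeny identically, and compare locus counts at equal false discovery rates.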